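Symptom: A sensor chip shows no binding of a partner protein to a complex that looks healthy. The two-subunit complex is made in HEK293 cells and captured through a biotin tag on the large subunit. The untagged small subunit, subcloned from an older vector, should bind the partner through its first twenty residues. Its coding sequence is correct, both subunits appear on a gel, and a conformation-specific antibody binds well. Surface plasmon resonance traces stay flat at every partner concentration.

Possible cause: The binding segment was never made. Bases carried over ahead of the start codon may shift initiation to an internal methionine. The shorter subunit can still assemble and be captured through its partner, so changing buffers or chips cannot help.

Remedy:

1. Look for early in-frame methionines, allowing 0.11 kDa per residue skipped.
2. Remove inherited bases by default. Reamplify with a forward primer containing only a clamp, cloning site, Kozak element and the start of the coding region. Keep the native second residue and add no N-terminal tag.
3. Build a control starting at the internal methionine. Sequence both plasmids from promoter through downstream junction.
4. Compare the old, recloned and control complexes on a gel resolving 1–2 kDa. Intact protein should give one band above the control. A doublet or matching band suggests truncation.
5. Repeat the binding series with all three and the large subunit alone.

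Many leaders are harmless, and evidence for this mechanism is limited, so settle doubtful bands by mass spectrometry before reporting no binding.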